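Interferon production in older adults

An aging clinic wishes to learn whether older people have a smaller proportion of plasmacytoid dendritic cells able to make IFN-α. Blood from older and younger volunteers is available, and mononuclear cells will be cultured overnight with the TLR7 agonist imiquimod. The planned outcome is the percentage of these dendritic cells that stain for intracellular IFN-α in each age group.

A cell that finishes secreting before brefeldin A is added looks like one that never responded. A late block therefore penalizes whichever group stops first. In monkey cells given inactivated SIV, induction is strong by 2 hours and its duration differs between species. This makes 2 hours a sensible starting point, although that limited evidence does not establish the timing for humans or imiquimod.

Begin with a pilot in both age groups. Process all blood immediately and equally quickly, since delays may depress responses. Divide each sample, add 10 µg/mL brefeldin A at 2, 4 or 8 hours after stimulation, and stain at 18 hours alongside unstimulated controls. In unblocked cultures, measure IFN-α mRNA at 2, 4, 8 and 18 hours. Fold induction equals reference-normalized stimulated expression divided by the corresponding unstimulated expression.

Apply to everyone the block that captures the most transient response. Abundant early mRNA with little staining should prompt a timing check before any claim of impaired signaling. Present the strength and persistence of the response as separate findings.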